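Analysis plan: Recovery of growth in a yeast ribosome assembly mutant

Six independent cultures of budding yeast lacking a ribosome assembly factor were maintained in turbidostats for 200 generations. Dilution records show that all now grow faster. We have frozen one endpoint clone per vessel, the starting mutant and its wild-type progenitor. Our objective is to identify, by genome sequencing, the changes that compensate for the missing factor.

Candidates are usually ranked by recurrence, but turbidostats reward any growth advantage, so a gene mutated in all six clones may simply suit the vessel. We will therefore evolve independent wild-type cultures under matching conditions and sequence their endpoint clones too. Unevolved wild type cannot reveal such adaptation.

After subtracting each sequenced ancestor's variants, we will classify genes altered in both backgrounds as probable culture adaptations. We will then search the mutant-specific changes, including single hits, for a common pathway. Since a few controls can miss adaptations, assignments will remain provisional until alleles are reconstructed in both ancestors.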